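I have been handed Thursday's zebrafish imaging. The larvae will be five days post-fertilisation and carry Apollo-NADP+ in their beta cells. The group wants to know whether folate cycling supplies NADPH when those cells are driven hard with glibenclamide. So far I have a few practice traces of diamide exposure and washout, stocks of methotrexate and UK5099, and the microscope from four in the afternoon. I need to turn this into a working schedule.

Methotrexate must go in only for the last hour of the full eight-hour stress. For my 16:00 fish, that means 20 µM glibenclamide at 08:00 and 50 µM methotrexate or vehicle at 15:00. I will stagger later fish to preserve both intervals.

Adding both at 08:00 would be easier, but could give me a false negative. Stress seems to enlarge the NADP+ pool, and long methotrexate exposure may prevent that by inhibiting NAD kinase. There would then be no extra NADP+ to leave oxidised. I cannot shorten everything either, since the adaptation may not have developed.

I need 10 to 15 fish per group. Besides those two arms, I want eight-hour co-treatment, unstressed fish with and without methotrexate, and stressed fish given 200 µM UK5099 for the final hour.

I will record five minutes of baseline, five in 10 mM diamide and ten of washout. Those settings come from microfluidic perfusion, so I must first confirm that oxidation levels off in my mount and unstressed fish recover within about five minutes. That pilot can also size the deficit.

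I will fit each phase separately, without forcing recovery to baseline. My main number is the anisotropy plateau shift, r(20 min) − r(5 min). Half-time is the time to half of each fish's own recovery.

My instinct is to look for slower recovery, but late methotrexate should lower the plateau with little change in half-time. Co-treatment should erase that deficit, and unstressed fish should show neither effect. Stress itself should lengthen half-time, and UK5099 should lengthen it further by blocking pyruvate cycling.

Before trusting this, I will compare absolute baselines, check that the diamide drops match in depth and speed, and confirm that an unresponsive sensor variant stays flat. The evidence is only pharmacological, so I will not assert the kinase explanation without measuring NADP pools.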